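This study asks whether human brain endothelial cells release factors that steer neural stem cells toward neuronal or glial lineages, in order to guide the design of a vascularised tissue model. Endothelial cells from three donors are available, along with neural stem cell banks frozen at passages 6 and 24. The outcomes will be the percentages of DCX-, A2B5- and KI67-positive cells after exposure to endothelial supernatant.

Rationale. Testing one bank in one standard medium could yield a false negative. With monocyte supernatant, neural stem cells in Neurobasal/B27 can divide less without showing the lineage changes visible in another base. This observation is exploratory, comes from a single line and lacks a formal interaction test. Our design will examine whether it extends to endothelial factors.

Recipient conditions. The main analysis will use the early bank, kept below passage 10, in KnockOut DMEM/F-12 supplemented with 2% B27. Every supernatant batch will also be tested in Neurobasal/B27. We will qualify each base by replicate agreement and by its response to a recognised differentiation stimulus.

Passage. The later bank will serve only as a secondary comparison, because extended expansion can extinguish the A2B5 response and blunt the DCX response. Neither stem cell marker expression nor sphere formation will be accepted as evidence of responsiveness.

Supernatant preparation. The conditioning medium will be selected independently of the recipient medium. We will pilot a 48-hour collection in serum-free StemPro neural medium and confirm endothelial viability. The monocyte density of one million cells per millilitre will be adjusted for an adherent monolayer.

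Exposure. Cultures will receive 5%, 12.5% or 25% supernatant for eight days. Reference wells will receive equal proportions of medium incubated identically without cells.

Statistics. Each outcome will be analysed as:

percent positive ~ conditioning × basal medium × dose + (1 | experiment)

Donor effects will be included, and conditioning × passage will be added when comparing banks. We will report the interactions and the conditioning effect within each base, because bases with similar mean staining may differ in sensitivity.

Interpretation. A fall in KI67 with flat lineage markers in Neurobasal/B27 alone will be reported as condition-specific and possibly masked. A conclusion that only proliferation is affected will require flat markers in the early bank across bases with successful positive controls. Increases will not be taken to establish terminal differentiation or effects in vivo.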